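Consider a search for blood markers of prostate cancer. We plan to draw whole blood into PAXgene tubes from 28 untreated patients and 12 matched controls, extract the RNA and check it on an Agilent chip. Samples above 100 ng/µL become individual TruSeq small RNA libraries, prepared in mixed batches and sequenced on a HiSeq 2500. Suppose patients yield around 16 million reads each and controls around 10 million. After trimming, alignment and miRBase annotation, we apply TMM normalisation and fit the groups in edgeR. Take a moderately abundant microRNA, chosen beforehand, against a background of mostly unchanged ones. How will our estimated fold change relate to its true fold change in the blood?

Let's follow our microRNA out of the vein. One moment it sits inside a blood cell, and the next it meets PAXgene reagent, which lyses the cell and inactivates nucleases. Could it change while the tube waits? Live cells would need time to respond, and in a promptly inverted tube they don't get it. To mimic regulation, we would need selective loss that differs between patients and controls, which is unlikely with the same storage and extraction.

Next, our molecule competes for adapters. Ligation favours some sequences, so it might be captured several times better or worse than its neighbours. But it has the same sequence in every donor, and our batches are mixed, so that preference largely cancels in the ratio. It also shares the library with very abundant red cell microRNAs, whose fluctuations can squeeze its share of reads. TMM corrects for that using the mostly unchanged background.

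Finally, it reaches the flow cell, where a patient library gets about 1.6 times as many reads. Would it look 1.6-fold raised? Only in raw counts, because edgeR includes effective library size as an offset. At an illustrative 100 reads per million, we would count roughly 1,600 against 1,000, giving a normalised ratio of one, with counting noise of only about 3% per sample.

So we expect our estimate to sit close to the true whole-blood fold change, measured against the unchanged background, with scatter mainly from differences between donors. The deeper patient sequencing won't systematically inflate it, and choosing the microRNA beforehand avoids the exaggeration that comes from picking top hits.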